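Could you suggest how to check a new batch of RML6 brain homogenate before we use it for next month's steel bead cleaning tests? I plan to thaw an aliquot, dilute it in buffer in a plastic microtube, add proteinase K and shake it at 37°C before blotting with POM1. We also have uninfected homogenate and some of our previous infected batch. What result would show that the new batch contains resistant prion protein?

Look for the usual smaller core. Survival at the undigested size is a concern when homogenate has been dried onto steel and digested on that surface. Your aliquot will be digested as an undried suspension in plastic, so the batch's later use on beads has no bearing on this blot.

Working under your usual prion containment, split the new batch, the previous batch and the uninfected homogenate into two portions each. Digest one portion and give the other buffer alone. Load each pair side by side with a size marker.

The uninfected sample should show clear prion protein without enzyme and none with it. The previous batch should leave bands roughly 6–8 kDa below their undigested positions. If normal protein remains, or infected material stays at full size, treat the digestion as incomplete. Check the enzyme stock and incubation conditions, adjust them and repeat, without counting those unshifted bands as resistant.

When the controls behave and the new batch shows the same downward shift, record it as containing resistant prion protein.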